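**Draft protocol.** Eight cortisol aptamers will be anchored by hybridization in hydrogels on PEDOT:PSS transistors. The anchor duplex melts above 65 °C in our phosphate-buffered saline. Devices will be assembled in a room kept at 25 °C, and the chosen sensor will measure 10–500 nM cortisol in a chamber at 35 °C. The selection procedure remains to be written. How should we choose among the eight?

**Comments.** Losing strands in the warm chamber is unlikely, since the anchor melts some 30 degrees higher.

More important is that selection rests on an indirect sign of recognition. Such signs can be absent when the underlying event is present, just as mice, for reasons unknown, can harbour gut bacteria that do not show up in their faeces.

Cortisol has no charge, and the transistor probably senses the DNA contracting or extending around it. A convenient bench test could thus eliminate a strand that binds without moving. In these devices, warming can remove, restore or reverse the response of an aptamer that binds throughout, so add these steps.

1. Test every candidate at 18, 21, 25, 30, 35 and 37 °C.
2. Stabilize each baseline, then add ascending concentrations for about 15 minutes each, in triplicate with a nonbinding control.
3. Retain candidates with clear, dose-dependent changes at 35 °C, whether upward or downward.
4. Record the chosen sensor's direction and calibrate it at 35 °C in the working buffer.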